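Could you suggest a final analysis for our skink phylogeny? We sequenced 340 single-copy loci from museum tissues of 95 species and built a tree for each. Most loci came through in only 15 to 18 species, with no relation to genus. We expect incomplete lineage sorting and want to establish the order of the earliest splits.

Discounting unreliable quartets helps when genes randomly lack 20–60% of species, but that benefit is no longer dependable near 80%. Your skinks are past that point, so hybrid weighted ASTRAL could trail plain ASTRAL-III. Feed the unmodified trees to Asteroid, unweighted ASTER and ASTRAL-III, and report disputed early splits as uncertain. Avoid relying on ASTRAL-III alone, especially if filtering pushes absences beyond 90%. Pattern matters too, as loci recovered only within particular clades would favor support-weighted ASTRID. These cutoffs are provisional, and simulations copying your gaps can test them.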